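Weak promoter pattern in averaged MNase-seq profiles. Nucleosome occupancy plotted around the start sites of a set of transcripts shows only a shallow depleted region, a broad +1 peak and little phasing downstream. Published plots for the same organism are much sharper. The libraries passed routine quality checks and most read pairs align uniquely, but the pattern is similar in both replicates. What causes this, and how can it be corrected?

The likeliest cause is the set of start sites being averaged. Nucleosomes repeat every 165 to 200 bp, so coordinate errors of a few tens of bases broaden the +1 peak and blur phasing, equally in both replicates.

The quickest test is to plot well-expressed protein-coding genes with experimentally mapped starts, ideally those from a published figure, using the same alignments and code. If that plot is sharp, the libraries are fine and the first two causes below apply. If it is also blurred, look at the last two.

1. The coordinates may be imprecise or wrongly oriented. Confirm the genome build, that minus-strand transcripts use their end coordinate and are flipped, and that the positions are not start codons. Replace array-derived or predicted starts with the dominant CAGE or TSS-seq position from similar conditions.

2. The set may include many silent or differently organised promoters, especially if it came from another cell type or condition. Sort a heatmap by expression in your own material and plot each quartile separately. A sharp top quartile indicates dilution, so restrict the analysis to expressed transcripts and report that filter. If active, accurately mapped promoters remain fuzzy, the pattern is probably biological, as it often is at stress-regulated genes.

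3. The processing may be smoothing the signal. Whole-fragment coverage gives broader peaks than the midpoints often used in papers. Plot midpoints of 130 to 170 bp fragments in 1 bp bins, smooth over about 15 bp, and scale each locus to its mean.

4. Digestion may be suboptimal, which routine checks can miss. Look for an insert size peak near 150 bp. Much longer fragments suggest underdigestion, while abundant fragments below 120 bp suggest overdigestion. If size filtering does not help, repeat with an MNase titration, aiming for about 80% mononucleosomes.

If better start sites are unavailable, align on +1 nucleosomes called from an independent dataset. Calling them from the reads you then plot sharpens the peak artificially.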